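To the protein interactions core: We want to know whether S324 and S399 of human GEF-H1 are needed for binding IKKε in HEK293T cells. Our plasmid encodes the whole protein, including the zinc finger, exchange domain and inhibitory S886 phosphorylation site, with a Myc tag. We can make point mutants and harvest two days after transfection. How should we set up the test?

Thanks for asking. You will be inferring a part's job from what fails when it is changed, and because functions share machinery, more may fail than you intended. Malaria researchers meet this when a deletion meant only to sterilise male parasites also leaves the line underrepresented in mosquitoes, possibly by harming later development.

Here the second casualty is regulation. S399A strongly raises phosphorylation at distant S886 and thereby abolishes detectable IKKε binding, while S324A does both more mildly. Alone, they would make dispensable serines look important.

Please send six constructs for co-immunoprecipitation: wild type, S324A and S399A, each with and without S886A. We will measure IKKε and phospho-S886 per unit of precipitated bait, comparing singles with wild type and doubles with S886A. Expect both doubles to recover binding, in which case neither serine should be called necessary.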